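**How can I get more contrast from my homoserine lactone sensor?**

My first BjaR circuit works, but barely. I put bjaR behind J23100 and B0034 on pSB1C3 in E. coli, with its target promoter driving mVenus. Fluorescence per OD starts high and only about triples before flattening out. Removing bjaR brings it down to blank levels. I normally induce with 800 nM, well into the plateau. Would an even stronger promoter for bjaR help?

**Best answer**

Curves like yours arise when a high-copy plasmid with strong expression signals floods cells with activator. Enough BjaR acts without ligand to lift the floor, while the ceiling can sag, possibly because making BjaR diverts resources. Your deletion ties the leak to BjaR, so a stronger promoter would probably worsen it.

Go sharply the other way. Swap its B0034 for B0033, nominally one hundredth the strength, and make another version that adds an inefficient start codon. Keep mVenus translation strong. You can reasonably hope for severalfold less leak and a brighter maximum, although evidence beyond a narrow set of conditions is limited.

Check by titrating all three and fitting blank-corrected fluorescence per OD to S = b + (a − b)c^h/(EC50^h + c^h), where b is the floor, a the ceiling, c the dose and h the Hill coefficient. Pick the highest S(800 nM)/b whose floor is resolvable above autofluorescence.

You pay with a higher EC50. At h = 1, though, 800 nM still delivers 95% of the response with an EC50 around 40 nM.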